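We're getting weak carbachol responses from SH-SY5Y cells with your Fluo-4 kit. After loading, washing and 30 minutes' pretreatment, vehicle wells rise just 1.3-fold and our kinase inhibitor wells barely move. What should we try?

Fix the vehicle response first, since 1.3-fold leaves too little range to judge inhibition. My best bet is dye leaking out during pretreatment, which lowers signal and raises background. Include 1 to 2.5 mM probenecid throughout, or add the inhibitor during the last 30 minutes of loading, wash into inhibitor-containing buffer and read promptly. Start with 2 to 4 µM Fluo-4 AM for 45 minutes at 37°C, using HEPES-buffered HBSS with calcium.

SH-SY5Y cells also detach easily, so inspect the wells after washing. If they are patchy, use poly-D-lysine and gentle partial exchanges. You could also be missing the peak, which arrives within seconds. Inject 100 µM carbachol while reading every second, and subtract background before calculating fold change.

To separate these possibilities, compare wells read immediately with wells held for 30 minutes, with and without probenecid, finishing with 2 to 5 µM ionomycin. A weak ionomycin response points to loading, background or cell loss. A strong one points to carbachol delivery or signalling, so try fresh agonist up to 1 mM, then lower-passage cells.

The inhibitor effect may be real. Once controls respond well, titrate it with DMSO matched at 0.1%, and record during its addition, since an early calcium rise could mean it empties the stores before carbachol arrives.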